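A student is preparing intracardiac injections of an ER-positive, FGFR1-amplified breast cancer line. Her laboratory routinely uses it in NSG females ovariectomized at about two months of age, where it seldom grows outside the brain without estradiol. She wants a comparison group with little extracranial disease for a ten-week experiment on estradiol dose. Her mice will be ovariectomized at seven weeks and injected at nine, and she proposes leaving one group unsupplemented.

Question 1. When would the laboratory's experience be a poor guide?

It could mislead in mice older than a year, which can support metastases in body and brain without estradiol, even with their ovaries removed.

Question 2. Does that concern apply to her animals?

It does not. They match the usual hosts in age and will be under five months old at the end.

Question 3. How should she proceed?

She should keep the unsupplemented group as her low-burden comparison, size it from the laboratory's existing rates, and use routine imaging and welfare checks.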